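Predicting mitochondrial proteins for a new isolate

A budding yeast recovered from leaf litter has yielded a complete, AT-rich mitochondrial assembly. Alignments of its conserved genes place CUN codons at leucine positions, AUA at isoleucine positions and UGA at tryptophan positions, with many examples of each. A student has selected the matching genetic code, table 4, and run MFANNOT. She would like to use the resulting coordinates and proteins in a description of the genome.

The student can use both outputs after routine inspection. Coordinates and proteins need separate treatment when a yeast's code calls for table 3. On that setting, MFANNOT treats AUA as a possible initiator and often extends genes into their AT-rich flanks. Such genomes are annotated under table 4 and then translated with their own code.

This isolate reads CUN as leucine and AUA as isoleucine, so table 4 is already its own code. MFANNOT does not make those AUA extensions on this setting, and the amino acids it reports are the appropriate ones. Translating the same exons again would simply reproduce them.

She should therefore finish the annotation in the ordinary way. She confirms that the expected core genes are present and start with AUG, and she compares protein lengths and aligned ends with curated homologs. Any truncation, readthrough or doubtful intron boundary is examined by hand. She then exports the coordinates and MFANNOT's proteins, leaving table 4 as the translation table in the record.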